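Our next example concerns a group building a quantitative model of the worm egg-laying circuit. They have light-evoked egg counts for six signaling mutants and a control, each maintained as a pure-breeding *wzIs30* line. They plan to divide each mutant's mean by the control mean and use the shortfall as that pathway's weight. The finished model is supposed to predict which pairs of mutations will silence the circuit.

Those weights could charge a signaling pathway for eggs lost to faulty neuron development, and every prediction would inherit the error. Some *wzIs30* homozygotes build abnormal HSNs. Dividing by the control removes this only when every mutant is equally susceptible, and there is no measured correction factor. Before fitting, collect the counts again in heterozygotes. Breed each genotype from homozygous transgenic fathers and matching mothers with no transgene, and select daughters by YFP. Then check HSN anatomy in all seven groups. Where it stays abnormal, do not treat the shortfall as a signaling weight.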